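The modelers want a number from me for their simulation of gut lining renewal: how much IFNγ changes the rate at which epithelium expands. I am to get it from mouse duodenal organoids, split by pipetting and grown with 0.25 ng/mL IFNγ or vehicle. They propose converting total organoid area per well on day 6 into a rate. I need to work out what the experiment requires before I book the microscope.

The area in a well comes about in two stages. Some fraction of the fragments establish, and those then enlarge. The simulation needs only the second stage, but IFNγ in the seeding medium can reduce the first, even at a normally tolerated dose. Converting final area into a rate would turn a one-time loss into a permanent slowdown, and the model would compound that error every simulated day.

So I need to plate without cytokine. Ninety minutes is enough to avoid the loss with this tissue and dose, and I'll add vehicle on the same clock. Counting fragments at plating and viable organoids on day 6 will show whether the arms established alike.

I also want two measurements of the same organoids, say on days 2 and 6. Assuming roughly exponential expansion, each organoid's daily rate is ln(day-6 area / day-2 area) / 4. I'll average within wells and compare the arms across independent passages.

I'll dose at 90 minutes and hand over the difference in those rates, described as applying to established epithelium.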